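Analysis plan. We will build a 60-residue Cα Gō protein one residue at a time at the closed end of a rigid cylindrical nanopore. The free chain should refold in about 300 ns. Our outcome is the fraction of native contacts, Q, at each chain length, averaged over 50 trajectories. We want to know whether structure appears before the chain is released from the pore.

We will add one residue every 100 ns. A shorter interval would save computing time, but in rigid ribosome tunnels, overly fast growth inflates Q and can pass for early folding. Because our pore has a different geometry, the safe interval may differ. We will therefore also run five trajectories at 1,000 ns per residue and compare mean Q at every length. If the profiles differ beyond sampling uncertainty, we will slow production and repeat the comparison. We will interpret only a profile that agrees with its tenfold slower check.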